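Dear student,

Anyone staining monkey cortex might take a cell labelled by SMI-32 for a pyramidal neuron, since that is the antibody's advertised use. But some labelled cells have quite another shape and are probably interneurons, so their proteins get entered under the wrong cell type. Sharing a label is enough to confuse two populations.

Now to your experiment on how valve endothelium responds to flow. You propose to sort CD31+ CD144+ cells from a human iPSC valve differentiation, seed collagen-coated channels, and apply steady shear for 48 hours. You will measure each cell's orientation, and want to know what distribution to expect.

You too are naming cells by a stain that others share, and will inherit their behavior. Your gate is the SMI-32, and vascular endothelial cells are the uninvited neurons. They usually align with steady flow, so expect some aligned cells whatever the valve cells do. You could mistake them for a valve subpopulation.

Separate them before seeding. Among live CD144+ cells, take LEPR+ CLDN5− as endocardial, valve included, and CLDN5+ as vascular. NPR3 won't serve, because it selects chamber lining at the expense of valve cells. Use antibodies proven on unfixed cells, and check in a pilot that ART4 is higher and PDGFB lower in the endocardial fraction. Then run the two fractions in neighboring channels at the same shear.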